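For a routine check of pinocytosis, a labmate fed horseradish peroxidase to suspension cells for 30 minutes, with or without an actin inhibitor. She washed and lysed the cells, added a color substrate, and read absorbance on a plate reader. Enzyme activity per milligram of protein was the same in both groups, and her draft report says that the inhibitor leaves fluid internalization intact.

Her lysates contain only the enzyme that stayed. Cells can expel fluid within minutes, and an actin inhibitor may slow both exit and entry, leaving equal totals despite halved uptake.

She should pulse for about 1 minute, using a more sensitive substrate if necessary, and check that early uptake is linear in her cells. Separately, she should preload untreated cells, wash, and follow enzyme loss over 5 minutes with inhibitor or vehicle. Lower early uptake with slower loss would reveal a masked defect. Until then, she has shown only unchanged accumulation.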